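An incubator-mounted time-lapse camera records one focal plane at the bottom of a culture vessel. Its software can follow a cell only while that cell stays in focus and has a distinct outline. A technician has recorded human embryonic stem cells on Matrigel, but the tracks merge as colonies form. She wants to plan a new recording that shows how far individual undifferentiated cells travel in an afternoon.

A usable track requires separation and attachment. Junctions depend on ROCK keeping myosin II active, so separation calls for continuous ROCK inhibition. At 10 µM Y-27632, however, Matrigel still supports colonies. Untreated polystyrene allows scattering, but inhibited cells attach to it in fibroblast-conditioned medium and fail to in mTeSR.

It follows that she should combine untreated polystyrene, conditioned medium and continuous 10 µM Y-27632, seed about 10,000 cells/cm², and record on days 2–3. Evidence is limited, so she should verify dispersal, Oct3/4 and Nanog. Her tracks will describe movement under ROCK inhibition.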